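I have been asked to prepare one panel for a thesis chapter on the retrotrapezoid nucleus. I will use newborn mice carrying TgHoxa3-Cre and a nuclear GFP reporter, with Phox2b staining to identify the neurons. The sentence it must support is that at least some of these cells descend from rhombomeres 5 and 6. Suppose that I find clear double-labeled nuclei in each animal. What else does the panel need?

My first thought is whether I need MafB-Cre as well. That line recombines all of r6 at E11.5, while TgHoxa3-Cre leaves part of it out. The difference matters when someone takes unlabeled neurons as proof of an origin elsewhere, or takes a healthy conditional mutant as proof that r5/r6 is dispensable. It would also matter if I were claiming to have counted the entire r5/r6 contribution.

My sentence says only that some cells come from there, and it rests on cells that are labeled. Whatever the driver fails to reach, those cells remain positive. Fuller coverage could add to them but could not take them away, so a second cross would not change the claim.

That leaves the ordinary work. I will identify the nucleus by position and Phox2b staining, confirm in single optical sections that both signals occupy the same nuclei, and include Cre-negative littermates to check for reporter leak. With clear double labeling and clean controls, I will make the panel from TgHoxa3-Cre and keep the sentence as written.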